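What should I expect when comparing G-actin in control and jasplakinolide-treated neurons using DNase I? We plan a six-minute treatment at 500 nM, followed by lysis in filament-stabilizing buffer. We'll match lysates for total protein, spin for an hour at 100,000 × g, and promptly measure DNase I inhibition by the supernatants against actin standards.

Most people would ask about unequal cell numbers, but matching total protein covers that.

A subtler question is whether everything that binds your reporter is the substance you mean to count, since additional binders inflate the estimate. In fixed growth cones, DNase I labels filament pointed ends and mitochondria, probably exaggerating central G-actin most. For that to happen, however, those structures must be in the sample when the probe arrives. Your spin pellets mitochondria and filaments beforehand, leaving the conventional G-actin fraction.

Jasplakinolide drives monomer into filaments, so expect less inhibition from treated supernatants. Run the assay as planned, stay within the linear range of your standards, and read a decrease as a smaller soluble actin pool.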